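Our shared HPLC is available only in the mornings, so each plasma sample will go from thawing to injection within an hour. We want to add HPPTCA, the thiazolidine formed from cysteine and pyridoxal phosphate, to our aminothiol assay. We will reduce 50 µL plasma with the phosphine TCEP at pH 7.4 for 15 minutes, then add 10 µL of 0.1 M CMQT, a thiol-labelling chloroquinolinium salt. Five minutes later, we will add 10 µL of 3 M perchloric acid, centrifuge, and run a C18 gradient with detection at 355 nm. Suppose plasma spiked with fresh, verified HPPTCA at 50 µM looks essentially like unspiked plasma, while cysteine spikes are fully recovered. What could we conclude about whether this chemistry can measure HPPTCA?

Full cysteine recovery tells me that labelling and detection work for a free thiol. HPPTCA has its sulfur tied up in a ring, however, so it need not react on the same timescale.

TCEP is a nucleophile as well as a reductant and could consume CMQT. But the label totals 1 µmol, against 2.5 nmol of spike and a few tens of nanomoles of plasma thiols, and the cysteine result shows that enough survives. I can dismiss reagent shortage.

CMQT could also pull the ring apart by trapping its open form, giving the ordinary cysteine derivative. Complete conversion would add 50 µM to a total cysteine background of roughly 250 µM. A 20 percent rise should be visible, so an unchanged peak argues against rapid conversion, although a small amount could hide there.

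Perchloric acid could carry protein-bound HPPTCA into the pellet. Yet acid generally releases pyridoxal phosphate from albumin, and this adduct is small and very polar, so near-total loss seems unlikely.

The acid also sets new reaction conditions. Protonation can assist thiazolidine opening, and the supernatant still contains up to about 14 mM CMQT, whose permanent charge keeps it electrophilic. Thiol labelling is much slower in acid, but even slow irreversible trapping would steadily drain the ring form. I therefore cannot assume that acidification ends the chemistry. If conversion had a ten-hour half-time, for example, thirty minutes would yield about 3 percent, or under 2 µM, whereas a day would yield about 80 percent. Your schedule samples only the start of such a curve.

I would conclude only that HPPTCA gives no useful signal within an hour under these conditions. I am confident that rejecting the chemistry would be premature, though unsure whether a distinct derivative will emerge. Keep the spiked and unspiked acidified supernatants at room temperature and reinject them over the next two mornings, looking for either a new peak or extra cysteine derivative, since only the former would offer direct, selective measurement.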